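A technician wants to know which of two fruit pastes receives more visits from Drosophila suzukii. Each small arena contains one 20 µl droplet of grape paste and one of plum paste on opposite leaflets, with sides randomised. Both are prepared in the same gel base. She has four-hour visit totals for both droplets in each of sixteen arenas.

Each count reflects the arena's activity, the response to a gel droplet, and the response to its fruit. Against water, the gel response would occur on only one side and could be mistaken for attraction to ingredients. Here both sides share the gel, and the question is which paste gets more visits, so no blank is needed.

For each arena, therefore, calculate d = grape visits − plum visits. With no preference, its expected value is zero. If the differences are roughly normal, use the ordinary paired statistic, t = mean(d)/(SD(d)/√16), with 15 degrees of freedom.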